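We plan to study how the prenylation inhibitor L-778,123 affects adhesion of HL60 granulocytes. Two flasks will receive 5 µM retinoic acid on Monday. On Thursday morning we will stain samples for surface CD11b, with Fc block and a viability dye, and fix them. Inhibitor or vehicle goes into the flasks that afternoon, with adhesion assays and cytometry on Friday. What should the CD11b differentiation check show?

Nonspecific antibody binding is the common worry with myeloid cells, but your Fc block and viability dye address it. The design also pairs a broadly acting drug with a marker that cells must export, and a drug can distort such a signal by changing how it is generated. Yeast pheromone, for example, brightens reporters even when it does not regulate their promoters.

For that to happen, the drug must meet the cells while they are producing the signal. Present throughout HL60 differentiation, L-778,123 suppresses surface CD11b, probably through trafficking, and keeps nuclei round, mimicking a block. Your samples, however, will be fixed hours before it is added.

Expect the ordinary retinoic acid response, with CD11b raised similarly in both flasks. Gate on single cells that excluded the dye, compare with undifferentiated HL60, and take the staining at face value.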